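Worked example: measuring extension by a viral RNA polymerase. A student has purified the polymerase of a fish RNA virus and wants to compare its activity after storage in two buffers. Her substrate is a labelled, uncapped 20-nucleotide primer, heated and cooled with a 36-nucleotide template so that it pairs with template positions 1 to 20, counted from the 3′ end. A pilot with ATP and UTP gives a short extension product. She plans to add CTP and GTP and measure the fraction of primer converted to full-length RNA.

Make one well-annealed batch of substrate and use it for both enzyme samples. Combine the primer with a slight excess of template, heat briefly without magnesium, and cool slowly. Confirm on a native gel that nearly all the label runs as duplex, since free primer lowers the apparent conversion.

Completing a nucleotide mix can sometimes abolish extension. This occurs when a primer has only a few bases of contact with a template end held rigidly by the enzyme, and pairs beyond the base in the +1 site. The NTP matching that base probably outcompetes it. Here, however, the primer is already part of a 20-base-pair duplex when it meets the protein. It does not have to find a few exposed bases in the active site. There is no reason to shorten the overlap or screen alternative endings, and the student should proceed as planned.

1. Dilute both enzyme samples to the same concentration in the same reaction buffer, balancing any carryover from storage.
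2. Incubate each with equal amounts of duplex at a fixed temperature. Include a tube without enzyme to mark the starting primer.
3. Start synthesis with all four NTPs. Remove samples at several times and quench them in formamide containing EDTA.
4. Heat the samples and resolve them on a denaturing polyacrylamide gel beside RNA markers.
5. Check the size. Product length is primer length plus the last template position copied, minus the overlap. The full-length RNA should contain 20 + 36 − 20 = 36 nucleotides.
6. Subtract background and divide the full-length signal by the total labelled RNA in each lane.
7. Plot this fraction against time and compare the early, approximately linear slopes, using independently stored aliquots as replicates.

The short pilot product should give way to longer RNA in the complete mix. A reproducibly steeper slope identifies the buffer that better preserves elongation activity.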